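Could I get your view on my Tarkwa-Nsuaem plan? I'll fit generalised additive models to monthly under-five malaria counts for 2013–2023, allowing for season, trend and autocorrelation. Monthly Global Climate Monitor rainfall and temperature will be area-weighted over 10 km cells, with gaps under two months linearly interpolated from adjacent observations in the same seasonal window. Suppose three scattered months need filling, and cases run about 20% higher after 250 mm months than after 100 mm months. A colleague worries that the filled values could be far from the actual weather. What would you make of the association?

Let me follow the rainfall from the sky to your estimate. It becomes a gridded monthly value, which loses local storm detail, and then an area-weighted average, which loses differences within the municipality. Those steps blur exposure somewhat, but they suit a municipality-wide count and are unlikely to manufacture an association.

Next, three values are filled. Your colleague is right that any one could be well off, since a straight line can miss a rainy-season peak by perhaps 100 mm. But 129 of the 132 months are untouched, and the filling takes no account of malaria counts. The model then removes season and trend, leaving unusually wet or dry months to supply the information. If those anomalies have a standard deviation of roughly 50–60 mm, three errors of a full 100 mm would add only about 6–9% to their variance. That would typically shift a 20% excess by one or two percentage points, more likely downwards. To create the whole association, those three months would need both extreme errors and extreme counts, aligned by chance, and they would stand out in the influence diagnostics. Temperature varies more smoothly, so filling it worries me less.

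On the other side, a sick child becomes a count only by reaching a facility and being recorded. A steady fraction of missed cases cancels out of the ratio, and gradual changes in reporting go largely into your trend term. Heavy rain keeping families at home would tend to hide an increase.

I would take the association as it stands: recorded under-five malaria is about 20% higher after 250 mm months than after 100 mm months, allowing for season, trend and autocorrelation, which is plausible given mosquito breeding. Report it with its lag and interval, identify the filled months, and show your colleague a refit omitting the observations that depend on them. I expect it to change very little.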